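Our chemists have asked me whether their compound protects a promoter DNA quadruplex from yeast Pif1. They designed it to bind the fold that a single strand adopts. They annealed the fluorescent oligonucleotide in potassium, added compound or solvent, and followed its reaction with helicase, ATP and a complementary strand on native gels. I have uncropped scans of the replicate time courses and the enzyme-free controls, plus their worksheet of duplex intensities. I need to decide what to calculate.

A quick comparison of duplex yields could credit the compound with protecting a fold that Pif1 never opened. G-rich DNA can also form intermolecular quadruplexes. If those supply the product, the compound could lower the yield by acting on them alone.

I will go back to the scans and assign the intramolecular, duplex and intermolecular bands, running folded DNA, a duplex marker and a lithium-annealed sample as references. The slow intermolecular band should fade in lithium. Every DNA species then gets expressed as a fraction of its entire lane and plotted over time.

Calling the intramolecular fraction m, I will calculate U(t) = 1 − m(t)/m(0). Each condition needs its own time zero, because the compound might shift the starting mixture. First I must see whether Pif1 reproducibly lowers m beyond the enzyme-free control in solvent. Only then can a smaller enzyme-dependent loss with compound indicate protection. If m is flat in solvent, there is no detectable unfolding to inhibit.

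The evidence for such selectivity is slim and comes from RNA, so these lanes must tell me which form Pif1 consumes.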